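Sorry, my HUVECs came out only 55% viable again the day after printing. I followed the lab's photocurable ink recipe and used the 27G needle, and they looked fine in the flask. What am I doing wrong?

You may well be following the recipe perfectly. My first suspect is shear in the 27G needle, which is hard on HUVECs. Try a 22G or 25G tapered tip at the lowest pressure that gives a continuous filament.

To check the cause in the same session, split one batch into pipetted gels, 27G prints and tapered-tip prints, all cured identically. Add pipetted gels at half the exposure, then stain everything the next day.

- If pipetted gels do well and 27G prints don't, it is shear. Keep the wider tip and, if the ink is gelatin based, print slightly warmer to lower the pressure.
- If halving the exposure helps, curing is too harsh. Use the shortest cure that holds the shape. With LAP, start around 0.1% and 405 nm at 10 mW/cm² for 30 to 60 seconds.
- If everything is poor, suspect handling or the ink. Check that its pH is near 7.4 and cells are over 90% viable after harvest, then print within 20 minutes of mixing. If the recipe includes dimethylacrylamide, try curing and washing at 4°C before adding warm medium, since the leftover monomer is less toxic cold. Check that your HUVECs tolerate chilling, and recheck cure time and stiffness.

Small prints dry within minutes, so cover each with warm, complete endothelial medium straight after curing, unless washing cold first. Use cells at passage six or below, and aim for at least 80% viability. If you need 27G resolution, try a tapered 27G tip, or print without cells and seed the HUVECs afterwards.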